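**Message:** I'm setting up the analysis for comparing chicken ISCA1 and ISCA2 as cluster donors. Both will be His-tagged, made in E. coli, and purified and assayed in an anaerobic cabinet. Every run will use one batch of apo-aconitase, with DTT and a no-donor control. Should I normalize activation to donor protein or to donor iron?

**Reply:** Residual aconitase activity is the familiar concern, and your no-donor control covers it. But either denominator presumes that a common preparation treats two relatives equally well. If it damages one, arithmetic won't separate handling from function.

Your common condition is the cabinet. Mouse ISCA2 purifies well anaerobically, whereas tagged mouse ISCA1 can precipitate, despite being a soluble, competent donor when purified in air. This is unexplained and not consistent between laboratories, so check the chicken proteins. Iron trapped in aggregates could make one look falsely sluggish.

Settle the purification atmosphere for each protein independently of the assay. Process half of each pellet in air and half anaerobically in the same buffers. Inspect UV-visible spectra first, because an oxygen-altered cluster still counts as iron. Keep the cabinet if they differ, and choose by soluble cluster recovery if they match. A protein obtainable only in air needs independent cluster identification, such as whole-cell Mössbauer spectroscopy. Then assay both anaerobically at equal cluster-bound iron, supplying at least four irons per aconitase.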